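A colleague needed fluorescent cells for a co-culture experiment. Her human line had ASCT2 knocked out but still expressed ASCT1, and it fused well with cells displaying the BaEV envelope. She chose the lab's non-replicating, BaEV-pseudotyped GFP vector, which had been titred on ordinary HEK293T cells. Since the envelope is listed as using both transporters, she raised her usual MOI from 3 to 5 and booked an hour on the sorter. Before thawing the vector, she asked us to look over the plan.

The plan is likely to yield very few green cells. The titre mostly measures entry through ASCT2, which her cells lack. Human ASCT1 alone admits BaEV vectors so poorly that the effective titre can be a thousandfold or more below the label. Expect well under 1% positives at a dose that would transduce most parental cells. Raising the MOI to 5 cannot close that gap, and spinoculation gains only severalfold. The fusion result offers no reassurance, because ASCT1 can support strong fusion while admitting hardly any vector.

She should revise the work as follows.

1. Decide whether BaEV matters. If she only needs a label, she should use a VSV-G vector, which does not depend on ASCT2. A tracking dye may do for a short co-culture.
2. If BaEV is essential, pilot several doses on her exact clone, alongside parental cells and an ASCT1/ASCT2 double knockout for background. Treat them identically, including any spin, because background can approach the real signal. Collect enough events to count about 100 positives.
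3. Subtract background to get the positive fraction f, and calculate relative efficiency as r = −ln(1 − f)/MOI. Predict other doses with f = 1 − exp(−r × MOI), staying within the tested range.
4. Calculate the cells to sort as required yield/(f × recovery). If f were 0.001 and recovery 50%, collecting 100,000 cells would mean sorting 200 million.
5. If that exceeds her sorter time or vector supply, change the labelling method, or sort a few cells and expand them. Recheck receptor expression afterwards, since rare positives may be unrepresentative.

The size of this penalty rests on limited evidence from engineered HEK293T cells and varies between clones. Her own pilot should therefore set the numbers before she books the sorter.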